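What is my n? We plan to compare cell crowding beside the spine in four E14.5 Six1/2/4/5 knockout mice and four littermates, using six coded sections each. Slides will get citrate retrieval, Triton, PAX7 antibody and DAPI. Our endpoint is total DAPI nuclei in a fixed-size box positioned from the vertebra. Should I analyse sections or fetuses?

Best answer: People will ask about observer bias, but your sections are coded. A subtler problem arises when a mutation weakens the label that gets a cell counted, so that faint cells are recorded as lost. These knockouts probably have less PAX7 per cell, and a stain that works in littermates misses their progenitors unless you use −20°C acetone for 10 minutes and air-dry for 10 before blocking.

That error needs a count that depends on the weakened marker, though. Yours depends on DNA, and a nucleus takes up DAPI however little PAX7 it holds. Keep your protocol, average the six sections within each fetus, and compare total nuclear density with n = 4 per genotype.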